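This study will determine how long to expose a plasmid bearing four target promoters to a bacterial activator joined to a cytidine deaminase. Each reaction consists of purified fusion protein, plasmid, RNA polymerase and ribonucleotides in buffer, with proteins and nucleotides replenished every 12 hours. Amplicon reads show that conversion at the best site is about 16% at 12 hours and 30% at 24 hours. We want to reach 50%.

**Choice of model.** Extrapolation is unsafe when such fusions are expressed in growing bacteria. There, editing can crest at around a day and then drop, probably because edited lineages are outgrown. Our reactions contain only purified components. No template replicates, so an edit cannot change its molecule's share of the pool. We will use ordinary first-order accumulation.

**Estimation.** We will amplify with a uracil-tolerant polymerase, subtract the background from a reaction without fusion protein, and fit f = 1 − exp(−kt) at each site. The present values give k of about 0.015 per hour at the best site. Half conversion is therefore expected at ln(2)/k, or about 47 hours.

**Decision.** We will incubate three independent reactions for 54 hours to leave a small margin, continue replenishment, and measure conversion in the final product. A deaminase-only reaction will show how much conversion is independent of the activator. If the yield falls short, we will check for lost enzyme activity or inaccessible template and refit with a plateau. No search for an early maximum is needed.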